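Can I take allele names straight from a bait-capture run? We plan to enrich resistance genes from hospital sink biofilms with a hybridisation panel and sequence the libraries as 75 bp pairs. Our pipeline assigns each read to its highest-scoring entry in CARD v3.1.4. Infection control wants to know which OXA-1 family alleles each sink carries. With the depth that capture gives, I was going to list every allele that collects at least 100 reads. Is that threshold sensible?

A threshold won't settle this, because one abundant gene can push several names over it. Capture adds depth, but a 75 bp read still matches nearly identical references equally well, and keeping one hit conceals the tie.

In your release, OXA-140 (705 bp) and OXA-33 (768 bp) are shortened copies of OXA-4 (831 bp). Reads that assemble into OXA-4 go mainly to OXA-140, OXA-33 and OXA-31, so you could list three alleles and miss the one in the assembly. I would proceed as follows.

1. Align the references you hit against their family, comparing length and identity. Trace each shortened entry to the full-length alleles containing it.
2. Assemble each sink separately and compare the complete gene with the references, looking at reference coverage and runner-up hits. This is a practical way to get a name, though I couldn't promise that it is right more often than top hits.
3. Repeat the read search with ties retained. This displays the ambiguity without choosing an allele for you.
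4. Tracing by itself might point to the wrong allele, since relatives share stretches with the short entries. Before leaning on it, simulate 75 bp pairs separately from full-length OXA-4 and each close relative, including OXA-1 and OXA-31, and run them through your pipeline. The short labels single out OXA-4 only if its reads produce them and the relatives' reads do not.
5. If so, try merging OXA-140 and OXA-33 into OXA-4, counting each read once and listing the merged labels. Keep OXA-4 as the candidate even if it has few hits of its own. Don't merge on family membership alone: OXA-5 and OXA-129, about 94% identical, can both be present.

Give infection control an allele wherever a complete assembled gene or reads across its distinguishing positions support it. For the other sinks, report the OXA-1 family, adding OXA-4 as a candidate only if it passed the simulation.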